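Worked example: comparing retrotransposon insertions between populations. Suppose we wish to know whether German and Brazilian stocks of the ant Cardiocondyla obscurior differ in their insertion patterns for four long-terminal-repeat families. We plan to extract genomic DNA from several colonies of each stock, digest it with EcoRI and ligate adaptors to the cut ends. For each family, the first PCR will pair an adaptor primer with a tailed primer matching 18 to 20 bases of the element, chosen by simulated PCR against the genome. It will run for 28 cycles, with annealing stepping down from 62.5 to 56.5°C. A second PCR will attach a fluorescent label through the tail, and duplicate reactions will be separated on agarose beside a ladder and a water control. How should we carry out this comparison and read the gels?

Your specificity rests on the element primer, since the adaptor is on every fragment, so it is worth asking whether that primer could bind unrelated DNA. A given 18-base sequence occurs by chance about once in 70 billion positions, against a genome of roughly 200 million bases. Partial matches are commoner, but to give a prominent band they must prime under stringent conditions, lie near an EcoRI site and compete with multiple perfect targets. Your simulated PCR and touchdown both work against that. An occasional stray band is possible, but a pattern dominated by them is unlikely. Products made by the adaptor primer alone lack the tail and stay unlabelled.

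A genuine band also need not mark a distinct insertion. A primer in the terminal repeat binds both ends of an intact element, so one product can run inward and give a band common to many copies. Likewise, a changed EcoRI site can move a band without transposition. These effects limit how you count insertions, but leave the comparison of patterns valid.

I would go ahead as planned. Use equal amounts of intact DNA from pooled workers of each colony, digest to completion, and process both stocks together with primers facing out towards the flanking DNA. Dilute the first product before labelling, carry the water control through both PCRs, and run both stocks on the same gel for each family. Image the fluorescent label before using any general DNA stain, making sure that the ladder can be visualised too.

Score bands by size as present or absent, keeping only those seen in both duplicates with a blank water lane, and do not read brightness as copy number. Bands found consistently in one stock and absent from the other show different patterns and are candidate insertion differences, while bands varying among colonies indicate variation within a stock. Sequence the key bands and use flanking PCR before calling any one a confirmed insertion.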